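A comparison misleads when one side has more of an irrelevant trait that the measure rewards.

Pressure-sensing cages, for example, judge rodent sleep from immobility and even breathing. They exaggerate it more under some drugs than others, probably because sedated animals rest while awake. Equal readings therefore need not mean equal sleep.

Likewise, pectins bought to test an enzyme's preference for methylation also vary in size. Smaller chains are often broken down faster, though this is only a correlation, so a fragmented product may create a false preference. Each reading has a plausible second contributor.

Consider a worked case.

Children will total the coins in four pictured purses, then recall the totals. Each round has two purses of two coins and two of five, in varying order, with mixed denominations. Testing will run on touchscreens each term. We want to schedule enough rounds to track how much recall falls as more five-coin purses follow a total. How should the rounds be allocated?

Each item here is both something to remember and a delay for its predecessors, and the fixed quota links those roles. Repetition cannot average away an advantage built into one condition. Totals followed by both large purses always come from small ones, so purse size shadows delay much as sedation shadows a drug, or chain length methylation. If small-purse totals are easier to retain, every term will show too little forgetting.

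With ordinary sums, children do recall multi-step answers worse, even with position balanced and no added retention time. For coins this is a suspicion to test. Allocate rounds equally among all sixteen arrangements of small and large purses, counterbalanced across sessions. Score against the totals each child gave, and fit own purse size separately from later large purses, allowing for child, position and session. In this balanced design, any large-purse cost will show in the own-size coefficient without masking forgetting. Report both effects each term.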